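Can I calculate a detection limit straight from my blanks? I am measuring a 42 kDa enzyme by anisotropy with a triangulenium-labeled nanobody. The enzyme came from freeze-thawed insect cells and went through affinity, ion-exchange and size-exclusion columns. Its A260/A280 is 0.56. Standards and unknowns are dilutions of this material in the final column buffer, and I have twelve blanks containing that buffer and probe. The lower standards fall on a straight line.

Yes, you can. Extra preparation matters when the wells contain crude freeze-thaw lysate, where dissolved DNA and RNA survive centrifugation and can slow a long-lifetime probe. Such samples need nuclease digestion before you set a limit. Your enzyme has been through three columns, its absorbance ratio is that of clean protein, and your blanks contain no cell material, so there is essentially nothing to digest. Fit the linear region, take the standard deviation σ of the twelve blanks, and report 3.3σ/slope as the detection limit in that buffer.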